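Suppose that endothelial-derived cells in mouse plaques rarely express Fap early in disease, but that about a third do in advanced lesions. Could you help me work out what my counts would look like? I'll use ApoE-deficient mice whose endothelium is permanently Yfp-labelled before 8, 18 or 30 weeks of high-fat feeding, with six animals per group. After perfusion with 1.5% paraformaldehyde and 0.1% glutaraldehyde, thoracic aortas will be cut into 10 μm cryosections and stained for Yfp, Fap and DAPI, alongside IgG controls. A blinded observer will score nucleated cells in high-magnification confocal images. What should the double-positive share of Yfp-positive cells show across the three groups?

What we actually count is two fluorescent signals assigned to one nucleus, so let's ask what we would see if endothelial-derived cells never expressed Fap.

A thin Yfp-positive cell could lie over a Fap-positive neighbour within a 10 μm section, especially in a crowded cap. However, high-magnification confocal imaging samples a slice roughly 1 μm thick, and we are scoring signal around individual nuclei. A few tightly apposed cells may fool us, but mimicking the proposed result would require misassigning about one Yfp cell in three. That is unlikely when we score optical planes and avoid flattened projections.

We could also get fluorescence from glutaraldehyde, elastin and the ceroid that accumulates in older plaques. The glutaraldehyde concentration is low, elastin forms recognisable sheets, and ceroid is granular and glows in several channels. All would appear in the IgG controls at the same stage. Without real Fap expression, we would therefore expect only a small background count.

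Under your assumption, the double-positive share should rise from a few percent at 8 weeks, through a probably intermediate value at 18 weeks, to roughly a third in advanced plaques at 30 weeks. Per 100 Yfp-positive plaque cells, that means a handful early and about 33 late, with the middle value depending on how quickly lesions mature. Incomplete Yfp labelling reduces numerator and denominator together, so it should leave the share intact, provided we count within plaques throughout.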